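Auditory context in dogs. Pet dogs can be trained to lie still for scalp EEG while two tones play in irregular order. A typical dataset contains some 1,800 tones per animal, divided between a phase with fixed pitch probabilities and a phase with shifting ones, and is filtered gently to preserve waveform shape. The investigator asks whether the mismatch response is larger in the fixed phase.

For this comparison, define deviants as changes following at least two identical tones, and standards as the third tone of each run. The familiar five-tone criterion discards about half of these deviants or more, leaving 50–60 per phase before movement losses. Such counts may display the mismatch clearly while concealing its modulation, a smaller quantity measured with twice the error. Drift left by gentle filtering worsens the problem.

The shorter criterion has support from only one human paradigm. Specify it in advance, then check effect sizes and confidence intervals against the five-tone version.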